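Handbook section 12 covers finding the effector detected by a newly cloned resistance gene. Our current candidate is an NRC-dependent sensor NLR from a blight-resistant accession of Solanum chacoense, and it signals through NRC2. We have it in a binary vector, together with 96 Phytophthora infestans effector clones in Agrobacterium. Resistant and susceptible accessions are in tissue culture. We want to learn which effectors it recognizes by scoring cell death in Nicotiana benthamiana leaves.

Settle the helper before screening. A foreign sensor can activate N. benthamiana's own NRCs without an effector, so every spot looks positive, and a weaker promoter may not stop it.

1. Sow nrc2/3/4 knockout and wild-type plants. Clone the S. chacoense NRCs and their N. benthamiana counterparts under 35S so that you can compare pairings.
2. Express the sensor alone in both genotypes. Death only in wild type implicates the resident helpers. Move to the knockout, because adding a donor helper to wild type leaves them in place. A sensor that is quiet and functional in wild type needs no replacement.
3. In the knockout, test each helper with and without the sensor, beginning with donor NRC2. Keep one that stays quiet in both cases. This is the decisive test, since donor helpers can also fire without an effector.
4. Check that helper with a known compatible sensor and effector, because an inactive clone also looks quiet.
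5. If S. chacoense tolerates agroinfiltration, screen the library there and carry forward only effectors that kill resistant but not susceptible accessions. Helper replacement has been demonstrated on shortlists of this kind.
6. Deliver sensor, chosen helper and one effector together in every knockout test spot. Start at an OD600 of 0.2 and score at three days.
7. Include sensor plus helper without effector to reveal background death, and the known pair plus helper to show that the leaf can respond.
8. Retest hits with an unrelated sensor and the same helper. These spots should survive if recognition is specific.
9. Infect stable transformants before claiming resistance, because responding to overexpressed effectors does not guarantee protection.

The evidence for this mismatch is narrow, and its mechanism and frequency are unknown. Repeat steps 2 to 4 for each new sensor.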